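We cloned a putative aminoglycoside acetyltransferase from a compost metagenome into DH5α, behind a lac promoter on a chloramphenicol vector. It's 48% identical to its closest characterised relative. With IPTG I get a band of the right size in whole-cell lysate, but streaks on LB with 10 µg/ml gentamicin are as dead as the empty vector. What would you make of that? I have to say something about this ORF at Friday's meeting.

My best bet is that gentamicin isn't its substrate. At 48% identity you can't carry over a relative's specificity, and many real acetyltransferases give little gentamicin protection. AAC(6')-I enzymes, for example, typically confer tobramycin and amikacin resistance while leaving cells gentamicin sensitive. Next likeliest is insoluble protein, which looks the same in whole-cell lysate. It could also be weakly active, since 10 µg/ml is well above the MIC for DH5α and could hide a fourfold shift.

Before Friday, I'd run broth microdilution MICs against gentamicin, tobramycin, kanamycin, amikacin, neomycin and apramycin, or whichever you have. Use twofold steps from 0.125 to 64 µg/ml in Mueller-Hinton, inoculate about 5 × 10⁵ preinduced cells per ml, and read after 18 to 20 hours. Include the empty vector and, ideally, a known resistant control. Keep 0.1 to 0.5 mM IPTG in the wells, and check that your original plates contained it too. A reproducible fourfold increase is worth pursuing.

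Meanwhile, sonicate an induced culture, spin it, and run supernatant and pellet side by side. If the band is mostly in the pellet, try 0.05 mM IPTG at 25 °C and repeat the MICs under those conditions. Also check the alignment for a truncated end or miscalled start codon, both common in metagenomic ORFs.

If it's soluble but shifts nothing, fall back on purified protein in a DTNB assay with acetyl-CoA and each drug, which can detect activity too weak to protect cells. It may also acetylate something else entirely, as GNAT family proteins are often misannotated.

If you have no new data by the meeting, you could say: "The construct gives a protein of the expected size but doesn't support growth on 10 µg/ml gentamicin. It remains a putative acetyltransferase, with solubility and substrate range to be tested next."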